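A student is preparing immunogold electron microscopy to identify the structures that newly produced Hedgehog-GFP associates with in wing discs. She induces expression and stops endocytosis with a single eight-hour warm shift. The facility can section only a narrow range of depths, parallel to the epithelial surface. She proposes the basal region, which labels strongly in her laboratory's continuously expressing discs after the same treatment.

**Why might her sections disappoint?**

Continuous expression supplies older protein and a larger dose. Hedgehog induced with the block lacks that basal accumulation and forms apically biased puncta, so she could miss much of it.

**How should she choose the depth?**

She should image identically induced discs from lumen to base in roughly 0.5 µm steps, then locate the puncta in XZ projections.

**Which levels will she probably request?**

Apical and subapical levels are likeliest. The bias is qualitative and basolateral puncta also occur, so her own stacks should decide.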